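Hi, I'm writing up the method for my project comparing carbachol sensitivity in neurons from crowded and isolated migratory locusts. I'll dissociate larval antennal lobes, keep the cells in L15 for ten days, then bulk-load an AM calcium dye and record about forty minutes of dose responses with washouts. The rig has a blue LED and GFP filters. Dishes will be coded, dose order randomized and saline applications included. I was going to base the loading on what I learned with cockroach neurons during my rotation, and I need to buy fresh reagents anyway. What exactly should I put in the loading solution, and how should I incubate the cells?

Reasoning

What would most people use? They would take a few micromolar Fluo-4 AM with Pluronic in saline and expect a cockroach recipe to transfer. That dye suits your LED and filters.

How might it fail in locust cells? They could cleave the ester poorly, but healthy neurons should have enough esterase. Serum could cleave it outside the cells, but rinsing removes that problem. Bleaching should be modest with dim, intermittent light.

Could the cells load and then lose the dye? That worries me more. The cleaved dye is an organic anion, and insects have active transporters for such compounds. Retention in cockroach neurons tells me little about locust neurons after ten days in culture. Forty minutes with washouts gives even slow export time to matter.

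Would your controls rescue that? Saline applications would reveal drift, and random dose order would spread it out. Neither restores lost signal. If crowded and isolated animals export dye differently, that could even resemble a sensitivity difference. I can't be sure your cells will do this, but I think the risk justifies choosing reagents for retention.

I would therefore buy Cal-520 AM, which fits GFP filters and is generally retained better than Fluo-4. Use 5 micromolar dye, 0.02 percent Pluronic F-127 and 1 millimolar probenecid to slow export. Make this fresh in your L15 without serum, keeping DMSO below 0.5 percent. Use the water-soluble probenecid salt and match your culture pH. Rinse the cells and load for 60 minutes in the dark at room temperature. Wash, then rest them for 20 minutes in locust saline containing calcium.

I would take two precautions. Keep probenecid in the wash, recording and carbachol solutions for both groups, since its block is reversible. And before fixing the method, pilot repeated carbachol pulses for forty minutes with and without it, because it can itself alter responses. Drop it if Cal-520 holds steady alone.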